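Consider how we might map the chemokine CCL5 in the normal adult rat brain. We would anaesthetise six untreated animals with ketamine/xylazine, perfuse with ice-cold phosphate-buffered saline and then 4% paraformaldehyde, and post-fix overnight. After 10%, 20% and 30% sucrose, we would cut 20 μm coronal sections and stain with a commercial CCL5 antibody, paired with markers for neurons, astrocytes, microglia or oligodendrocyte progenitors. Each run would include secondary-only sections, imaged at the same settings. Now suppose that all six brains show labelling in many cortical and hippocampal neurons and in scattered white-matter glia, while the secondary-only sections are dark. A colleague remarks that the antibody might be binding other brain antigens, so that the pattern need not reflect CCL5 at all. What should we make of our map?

Dark secondary-only sections exclude appreciable autofluorescence and secondary-antibody binding, but say nothing about what the primary recognises. Agreement among six brains does not help, since a cross-reacting antigen would be equally reproducible. Cell markers identify the labelled cells without identifying the labelled molecule.

The concern is substantial here. CCL5 is a secreted, largely inducible chemokine expected to be scarce in untreated brain, so even weak binding to an abundant neuronal protein could dominate the image. Fixation also alters epitopes, and a supplier's validation against recombinant protein would not establish specificity in these sections. Widespread neuronal labelling could be real, but is also a common appearance of off-target staining.

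The colleague's objection therefore stands: the map shows CCL5-like immunoreactivity, and how much represents CCL5 cannot be judged without further testing. The strongest test is identically processed knockout tissue, in which true labelling should disappear. Failing that, in situ hybridisation for Ccl5 mRNA with the same cell markers, together with an antibody against a different epitope, would provide independent support. Peptide preabsorption alone is insufficient, because it can block cross-reactive binding too.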